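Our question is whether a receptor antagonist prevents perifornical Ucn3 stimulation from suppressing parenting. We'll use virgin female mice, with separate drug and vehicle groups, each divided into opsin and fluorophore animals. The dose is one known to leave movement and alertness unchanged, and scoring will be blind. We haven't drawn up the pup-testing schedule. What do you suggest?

Sedation would be most people's worry, but your dose takes care of that. The harder problem is that you are looking for protection in an assay that can itself be protective. When earlier performance strengthens a behaviour against disruption, treated and untreated subjects both seem rescued. Preliminary pup tests could leave your vehicle group with no deficit to prevent, and a useful antagonist would be missed.

On limited evidence, a virgin's first encounter, if unstimulated, can be enough to make her parenting resistant to Ucn3 activation, probably because she learns from it. Allow no pup contact beforehand, including screening for good retrievers. Give all four groups laser ON, OFF, ON at fixed intervals, dosing before every session. Use two pups for five minutes, ending immediately if either is bitten. Confirm that vehicle-treated opsin females fall behind their controls, mainly in the second ON session, and then test whether the antagonist shrinks that gap.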